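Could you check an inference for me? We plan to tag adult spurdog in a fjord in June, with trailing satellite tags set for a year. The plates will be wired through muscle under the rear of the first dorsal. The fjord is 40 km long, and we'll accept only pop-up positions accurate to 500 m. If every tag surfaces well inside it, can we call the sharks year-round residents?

Position error is the usual objection, but 500 m is trivial in a fjord that long. I'd look instead at your reliance on soft tissue to bear a constant tug. Anything narrow that is pulled against flesh for long enough can inch through it, ending the observation before its appointed date.

Your wires sit in thin muscle, where they can migrate out in six or seven months, probably driven by drag. A tag surfacing in December says nothing about a February departure, so you could mistake seasonal visitors for residents.

To cover the year, shift the plates forward and put the front wire through the cartilage at the base of the first dorsal spine, an anchor with modest but encouraging field support. Rehearse on a carcass of the same size, keeping clear of the hard spine and vertebrae. Expect firmer resistance than in muscle. Even then, a pop-up gives only an endpoint, and tracks estimated from these tags are unreliable in fjords, so add acoustic transmitters and judge residency from receiver detections across all four seasons.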